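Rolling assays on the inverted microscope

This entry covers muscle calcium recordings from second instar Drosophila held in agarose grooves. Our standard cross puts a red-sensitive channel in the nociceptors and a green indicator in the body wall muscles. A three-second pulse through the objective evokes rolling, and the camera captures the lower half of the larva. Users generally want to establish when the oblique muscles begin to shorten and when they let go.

1. Decide which phase you need first, because a half-body view shows only one.
2. Use the standard cross for shortening. Larvae roll toward nociceptive input, so about four rolls in five show the illuminated muscles contracting.
3. For relaxation, activate the downstream Goro neurons, which can give both views, or allow six rolls per usable movie. Assuming an even split will leave you short.
4. Tally and analyze each phase separately, regardless of rotation direction. Balanced directions can hide unbalanced phases, and the expected ratio rests on one preparation.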